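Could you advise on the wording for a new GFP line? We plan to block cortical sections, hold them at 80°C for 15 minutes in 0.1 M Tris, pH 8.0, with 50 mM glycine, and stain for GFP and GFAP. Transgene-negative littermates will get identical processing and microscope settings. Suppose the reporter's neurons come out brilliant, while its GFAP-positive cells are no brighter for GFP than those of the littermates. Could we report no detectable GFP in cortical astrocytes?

Yes, you could. Faint astrocytes are misleading when sections go unheated: in fixed CMV-EGFP forebrain, routine staining shows them poorly beside bright neurons, and heat brings them up strongly. Your protocol already includes that heating ahead of the antibody, along with the right negative tissue, so nothing needs adding. Outline astrocytes by GFAP, measure their GFP signal in both genotypes, and show the matched images together. If the two are indistinguishable, as you suppose, write that GFP was not detectable in cortical astrocytes under these conditions, and give the protocol in your methods.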